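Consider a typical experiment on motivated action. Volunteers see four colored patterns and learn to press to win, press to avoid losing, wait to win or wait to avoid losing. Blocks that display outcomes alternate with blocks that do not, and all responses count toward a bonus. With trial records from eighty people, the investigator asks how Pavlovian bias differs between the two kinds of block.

Intuition suggests that removing outcomes should weaken the bias, but the better prediction is an increase. Pressing tends to decline chiefly for loss cues, lowering go-to-avoid accuracy and raising nogo-to-avoid accuracy. Bias can thus grow by roughly two fifths while total accuracy edges upward. Support for this is limited and comes from healthy young adults, so verify it in each dataset.

Within each block type, calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Test the difference with the mixed model accuracy ~ action × valence × block type × centered block number, coding nogo, avoid and no-feedback as +0.5 and the alternatives as −0.5. A positive action × valence × block type term indicates an increase. Include its participant random slope where possible.

Always display the four conditions individually. Reduced perceived control could strengthen Pavlovian responding, but general caution can mimic this when go-to-win is near ceiling. A trial-level logistic fit checks dependence on the scale. Distinguishing the causes requires measuring perceived control and comparing models in which go bias, Pavlovian weight or both change.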